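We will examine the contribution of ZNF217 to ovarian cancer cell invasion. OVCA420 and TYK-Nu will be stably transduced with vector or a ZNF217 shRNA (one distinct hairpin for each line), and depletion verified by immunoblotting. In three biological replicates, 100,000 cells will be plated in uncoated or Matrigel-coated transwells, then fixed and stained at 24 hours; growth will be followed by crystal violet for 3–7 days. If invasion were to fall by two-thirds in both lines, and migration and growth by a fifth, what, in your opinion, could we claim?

The stain reports cells on the underside, so fewer cells or poorer movement could mimic reduced invasion. If that were the whole explanation, though, coated and uncoated inserts should fall by similar proportions. You would have about 33% of control invasion against 80% of control migration, giving a ratio of roughly 0.4. A growth deficit of a fifth over several days should be smaller still at 24 hours, and is largely accounted for by the uncoated comparison.

The other concern is off-target silencing, which immunoblotting cannot exclude. Each line has only one hairpin, but the sequences differ, so unrelated off-target effects would have to produce the same invasion-selective pattern in two backgrounds. That is much less likely than an effect of their shared target. General toxicity from hairpin expression also fits poorly with the mild growth and migration changes.

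I think you could claim that ZNF217 depletion reduces Matrigel invasion in both lines, well beyond its modest effects on migration and growth, supporting a role for ZNF217 in invasion in vitro. Report the two-thirds reduction alongside the roughly 60% reduction after normalising to migration. Rescue would strengthen the attribution, while matrix degradation and metastasis would remain untested.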